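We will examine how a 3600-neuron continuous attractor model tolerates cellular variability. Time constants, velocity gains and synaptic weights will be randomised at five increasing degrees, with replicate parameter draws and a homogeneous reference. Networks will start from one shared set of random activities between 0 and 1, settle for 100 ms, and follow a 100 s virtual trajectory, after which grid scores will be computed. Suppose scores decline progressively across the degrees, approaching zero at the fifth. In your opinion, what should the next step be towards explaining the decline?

Let's follow the signal, starting with the random activities that grow into a lattice of bumps. Could our shared start be unlucky? It mainly selects phase and orientation, which grid scores largely ignore. It would have to fail increasingly with heterogeneity across separate parameter draws while working in the reference, so it is an unlikely explanation. Slow settling would also have to persist well into our 100 s to matter.

Next, velocity moves the lattice. Uneven time constants change the lags, uneven gains distort the push, and uneven weights can deform the lattice or pin it in place. Finally, we collapse activity into maps and scores, leaving timing behind. A destroyed lattice and an intact one that loses track of position can both score zero.

So we can accept the decline, and our next step is to locate the failure by watching the sheet's activity over time, randomising each parameter class separately. We check whether the lattice forms and holds still at zero velocity, then compare its displacement with integrated velocity along the trajectory. A broken lattice means failed pattern formation, while an intact one that sticks or drifts means failed path integration. Weights are our first suspect, because they reshape the stable states themselves.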